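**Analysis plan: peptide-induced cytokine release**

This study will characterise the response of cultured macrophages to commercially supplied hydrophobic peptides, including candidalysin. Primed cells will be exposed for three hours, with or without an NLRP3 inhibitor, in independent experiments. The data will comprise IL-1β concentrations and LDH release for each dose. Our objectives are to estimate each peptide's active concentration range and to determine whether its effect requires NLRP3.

Nominal concentration represents available peptide only when the material has dissolved. Aqueous candidalysin can be mostly microparticles, which depress apparent potency and may independently stimulate NLRP3. Replication would not remove either bias.

The primary analysis will therefore use powder dissolved directly in neat DMSO at 1 mM, with all wells matched at 1% DMSO after tolerance testing. Doses will span 0.1–10 µM. Mechanistic comparisons will use the rising portion of the curve, expected at about 1 µM or less for candidalysin. Falling IL-1β with high LDH will be flagged as probable cytotoxicity.

Preparations will qualify only if working dilutions show no microparticles at 200× and activity does not concentrate in the bottom fraction after five minutes at 100 × g.

We will assess NLRP3 dependence using 2 µM MCC950 given one hour beforehand, with nigericin as a positive control. Dependence restricted to particulate preparations will be reported as a possible artefact.

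Because the evidence is narrow and results across laboratories conflict, a parallel water arm will test whether solvent matters here. Conclusions will not extend to natural infection.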